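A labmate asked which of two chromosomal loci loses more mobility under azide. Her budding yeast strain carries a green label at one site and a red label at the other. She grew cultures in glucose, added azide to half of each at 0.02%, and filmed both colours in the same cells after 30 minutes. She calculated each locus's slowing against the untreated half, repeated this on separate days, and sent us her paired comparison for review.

Her comparison is sound. Azide results become misleading when one sample is dosed during growth and another is first washed in sugar-free medium. The direct route slows macromolecules considerably more, perhaps because the cytosol becomes more acidic, and a handling difference can then look like a biological one.

Here, both loci were filmed in the same cells. They shared one addition of azide, one exposure time, and whatever changes in ATP, pH and volume followed. Delivery cannot differ between them, so she has no need for an extra washed arm to answer her question.

She can proceed with the usual analysis. For each colour, she should take K as the slope of the ensemble mean square displacement over the first ten lags, then compute 1 − K(treated)/K(untreated). Subtracting one locus's value from the other's within each culture gives paired differences, whose mean and confidence interval she can report across days. Her methods should state that azide was added directly, and her conclusion can stay as she framed it, a statement about which locus slows more under this treatment.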